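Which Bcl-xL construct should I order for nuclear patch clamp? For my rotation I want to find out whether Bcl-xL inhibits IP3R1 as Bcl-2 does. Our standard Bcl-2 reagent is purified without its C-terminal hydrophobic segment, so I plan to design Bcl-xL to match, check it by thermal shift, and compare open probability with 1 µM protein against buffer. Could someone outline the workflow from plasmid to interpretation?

Order full-length Bcl-xL, residues 1–233, and get the version lacking 209–233 only as a comparison. Your design would give a false negative. Purified Bcl-2 inhibits without its anchor, but anchorless Bcl-xL does nothing detectable at 1 µM, where full-length protein inhibits. The thermal shift would only reassure you, because the truncated protein is folded and actually withstands heat better.

1. Express in E. coli with an N-terminal His6 tag and purify on nickel.

2. Confirm the tail by intact mass or isoelectric focusing. Soluble bacterial protein sometimes loses part of it, and neither the tag nor ordinary SDS-PAGE will tell you. If yours is clipped, first try inclusion bodies or the nanodisc-inserted fraction of a cell-free reaction. These give full-length protein, but its activity on the channel remains to be shown.

3. Test it away from the rig. Add 8–500 nM to dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim, and divide release by that without Bcl-xL. Full-length protein halves release at around 20 nM. The truncation fails across that range, although it inhibits at 5–10 µM.

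4. Patch both constructs at 0.1, 0.3 and 1 µM alongside vehicle, expecting weaker inhibition from full-length protein at the lower doses. Use 200 nM Ca²⁺, 5 mM ATP and 1 µM IP3, since 10 µM IP3 hides the effect.

5. Include threshold IP3, 100 nM. Full-length protein inhibits there too, but sensitization has also been reported and the disagreement is unresolved, so look for it.

6. Run your purified anchorless Bcl-2 as the positive control.

If the constructs perform equally, you can use the short one under those conditions. If neither works, check the liposome result, IP3 dose and Bcl-2 control before ruling out regulation. If only full-length protein works, as expected, try higher doses of the truncation before calling it inactive, since its channel effect there is unknown, and do your project with full-length protein.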